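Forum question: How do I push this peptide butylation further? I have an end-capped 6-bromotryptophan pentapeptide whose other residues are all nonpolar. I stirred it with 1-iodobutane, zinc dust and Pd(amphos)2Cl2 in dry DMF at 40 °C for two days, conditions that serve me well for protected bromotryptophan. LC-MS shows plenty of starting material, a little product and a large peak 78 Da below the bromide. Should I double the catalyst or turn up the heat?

Best answer: Change the solvent first. That lighter peak is debrominated peptide. Hydrophobic peptides that dissolve poorly in DMF tend to stall and lose bromine, and heat or extra catalyst is an unreliable rescue. Use anhydrous, degassed 3:2 DMF/DMSO, checking dissolution at your working concentration. The coupling tolerates DMSO, but DMF-rich mixtures tend to beat neat DMSO. The ratios rest on a single peptide, so also try 3:1 on a small scale. Integrate product, bromide and debrominated peptide separately at 220 nm, aiming for at least 80% product and under 10% debromination.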